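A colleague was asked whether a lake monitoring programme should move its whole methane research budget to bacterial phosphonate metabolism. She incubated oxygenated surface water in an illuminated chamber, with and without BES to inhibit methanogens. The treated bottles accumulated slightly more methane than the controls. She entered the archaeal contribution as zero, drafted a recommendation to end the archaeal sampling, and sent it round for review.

Most people would subtract the BES rate from the control rate and round a negative answer to zero, as she did. That cannot support this spending decision. BES can stimulate methane production in lit, oxygenated water, sometimes many-fold and without detectable methanogen activity. The subtraction actually yields eM − S, where M is methanogenesis, e is the inhibited fraction, and S is additional net production induced by BES. Substantial methanogenesis could thus have been stopped and more than replaced. Such masking is inferred, but these bottles cannot exclude it.

The draft should report only the net BES effect until she has done the following.

1. Above all, quantify mcrA and methanogen 16S rRNA genes and transcripts at the beginning and end of fresh incubations, especially the controls. Sensitive assays that find nothing would support scaling back archaeal work. Expression plus a decline under BES would support a contribution of unknown size.

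2. Incubate both treatments in light and darkness, with sterile-filtered counterparts to check abiotic production. Add bottles at about 500 µmol photons per square metre per second. Comparable boosts from bright light and BES suggest phototrophs, although that mechanism is unproven and light also inhibits oxidation.

3. Track oxygen and sacrifice triplicates repeatedly during day one. Test slope differences in both directions, fitting longer series piecewise.

4. Compare recA-normalized transcripts for phnJ, which bears directly on the proposed phosphonate work, and pmoA, which tracks oxidation. Include the pigment synthesis reductases DPOR and COR, whose induction by BES would flag effects beyond methanogens.

5. Where oxidation is negligible, obtain each source's carbon isotope signature as (Cfinal × δfinal − Cinitial × δinitial) / (Cfinal − Cinitial), with C the methane concentration and δ its isotope value. Even a result below −55‰ could reflect stimulation.

She should repeat this on several dates before any money moves, since the response varies and no standard correction exists.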